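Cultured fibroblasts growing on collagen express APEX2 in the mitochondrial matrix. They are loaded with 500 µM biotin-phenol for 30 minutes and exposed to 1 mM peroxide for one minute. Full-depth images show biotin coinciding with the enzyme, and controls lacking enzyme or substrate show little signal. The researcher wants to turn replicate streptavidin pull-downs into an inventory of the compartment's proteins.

Recovered protein is the sum of local labelling, distant labelling and background. The distant term becomes large when excess radicals can travel to extracellular matrix, which calls for less substrate or a shorter reaction. Here, radicals form among densely packed targets enclosed by the inner mitochondrial membrane, and the images confirm confinement. That term is therefore negligible.

Only local labelling and background remain, and the controls estimate background. Keep the standard conditions, calculate each protein's labelled-to-control intensity ratio by mass spectrometry, and retain those consistently enriched across replicates.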